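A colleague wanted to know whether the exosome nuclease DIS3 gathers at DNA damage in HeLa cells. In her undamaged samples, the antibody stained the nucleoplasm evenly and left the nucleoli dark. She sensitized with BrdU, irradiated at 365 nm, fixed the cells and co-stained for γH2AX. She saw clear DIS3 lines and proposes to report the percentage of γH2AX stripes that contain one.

Her procedure is sound. Stripe counts become misleading when a protein sits mainly in nucleoli, as EXOSC10 does, because those bright bodies obscure recruitment and probably limit the free supply. Such a protein calls for an hour of 40 nM actinomycin D before irradiation. Her undamaged samples show that DIS3 is already in the nucleoplasm, so there is no dominant nucleolar pool to release, and the drug would only add stress. She should score the slides she has and report the percentage across independent repeats, as proposed.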